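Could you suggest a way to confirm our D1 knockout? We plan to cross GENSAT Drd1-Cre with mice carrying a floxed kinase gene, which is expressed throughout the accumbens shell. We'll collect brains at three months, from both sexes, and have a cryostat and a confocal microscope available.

You are letting a single marker decide which cells are altered, and markers often extend to neighbours or stages that their validation missed. In young zebrafish, a marker for progenitors of the habenula, a brain structure, also stains the adjacent pineal, so embryos lacking those progenitors can look normal. Your neighbours are D2 neurons, and you would mistake any effect in them for a D1 effect.

Your driver can strip a floxed gene's mRNA from most shell D2 cells, although that is known for only one gene. Use multiplex in situ hybridization for your transcript, Drd1 and Drd2, processing conditional, Cre-negative and germline-null sections together. Even a probe against the deleted exons can call a fifth of null cells positive. Score blind, then calculate each type's retention as (conditional − null)/(Cre-negative − null). You want nearly zero in D1 cells and nearly 100% in D2.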